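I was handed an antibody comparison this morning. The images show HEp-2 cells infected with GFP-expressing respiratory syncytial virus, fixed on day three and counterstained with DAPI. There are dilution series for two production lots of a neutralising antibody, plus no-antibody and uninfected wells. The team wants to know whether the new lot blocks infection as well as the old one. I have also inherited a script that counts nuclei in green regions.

The script assumes that infected cells stay green. This virus fuses and kills cells, so older syncytia might have lost GFP without detaching. I would be calling their nuclei uninfected, probably most where the antibody does least.

I therefore need to recognise fusion from DAPI alone. I will keep big clumps during segmentation, join closely packed nuclei and retain large groups. My cutoffs must capture syncytia I have circled by hand while flagging almost nothing in uninfected wells at the same density.

For both lots, I will plot syncytium count and area next to GFP area and cell number, normalised to imaged area. My summary score will be the fraction of nuclei in either mask, each counted once. Inhibition is then 100 × (no antibody − treated) / (no antibody − uninfected), from same-plate control means.

I know of this fading from mouse hepatitis virus in L929 cells at about a day, so I cannot assume it applies here. I will overlay the masks and count dark syncytia in each condition. If they are rare, clustering will change little.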